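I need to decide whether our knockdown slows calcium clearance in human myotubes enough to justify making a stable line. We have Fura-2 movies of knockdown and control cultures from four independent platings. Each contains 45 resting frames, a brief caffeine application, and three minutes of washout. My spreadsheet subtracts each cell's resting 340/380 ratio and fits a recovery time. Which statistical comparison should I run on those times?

The two Fura-2 signals can fade unequally, which tilts the ratio and biases recovery times. An upward tilt resembles slow clearance, while a downward one can hide it, so recalculate your times before testing them.

For each movie, fit D(t) = a·exp(−bt) to the background-subtracted ratio averaged over all myotubes, using only the 45 resting frames and allowing b either sign. Excluding late washout is essential here. If knockdown cells retain calcium, fitting those frames would remove the very difference you are seeking.

Extend D through washout and scale each cell's trace by D(0)/D(t). Subtract its corrected resting average, then fit A·exp[−(t − tp)/τ] from the peak, whose height is A and time is tp. Confirm that baselines, and any nonresponders, are now level.

Summarise τ for each condition within each plating, and run a paired comparison across the four platings, reporting a confidence interval. Repeat with each b moved across its uncertainty range. If that erases the difference, collect recordings with longer baselines before committing to the line.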